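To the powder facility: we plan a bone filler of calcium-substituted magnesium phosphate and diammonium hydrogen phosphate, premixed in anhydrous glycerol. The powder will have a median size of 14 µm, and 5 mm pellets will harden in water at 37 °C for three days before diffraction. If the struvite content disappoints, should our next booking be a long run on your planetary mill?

That booking would answer a low yield by intensifying the preparation. Many treatments help only up to a point, beyond which they cause the very shortage they were meant to cure. People extracting nuclei from frozen shrimp digestive gland meet this with detergent: thawing has already freed the nuclei, so the detergent probably just attacks them.

Your pellets must draw in water as glycerol leaves, and smaller grains could hinder that by tightening the pores and hardening the surface early. With unsubstituted Mg3(PO4)2 in glycerol, this is probably why milling to 3–4 µm gives no extra conversion and yields the monohydrate dittmarite, with hardly any of the hexahydrate struvite. We can only suspect the same of your powder, but small pellets are no guarantee against it.

Please keep most of your stock coarse and send us a small portion to mill. Compare pastes containing no fines, one quarter fines and all fines at fixed salt and glycerol contents, using Rietveld refinement after three and seven days. If the suspicion is right, dittmarite should rise as struvite falls. In that case, try coarse powder with longer immersion, and use the quarter blend only if it helps injection.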